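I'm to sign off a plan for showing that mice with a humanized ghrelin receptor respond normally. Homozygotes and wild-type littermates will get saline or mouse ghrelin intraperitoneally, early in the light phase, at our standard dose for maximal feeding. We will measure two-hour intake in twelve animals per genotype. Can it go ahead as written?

Genetic background is what people usually query, but using littermates covers that.

I'm less comfortable with certifying something from its performance when driven flat out. Output levels off, so ample input can make up for poor sensitivity. I remember that coating an antigen heavily with a chemical tag lets tag-specific B cells win so decisively that a gene's influence on the contest vanishes.

Our ghrelin dose could be that heavy coating, and we might approve a blunted receptor. I don't know that this one is blunted. But humanized MC4R mice look normal with about 200 pmol of intracerebroventricular α-MSH and deficient with about 40, so using a natural ligand is no protection.

I'll ask for a wild-type pilot in threefold steps first. Then we'll compare genotypes with saline, the least ghrelin that reliably increases feeding, and five times that amount, testing whether the genotype difference depends on dose.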